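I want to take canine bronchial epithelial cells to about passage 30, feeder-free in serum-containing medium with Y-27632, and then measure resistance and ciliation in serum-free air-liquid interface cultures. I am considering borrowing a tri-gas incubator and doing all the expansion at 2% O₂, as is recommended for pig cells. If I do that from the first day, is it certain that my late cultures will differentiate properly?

No. The benefit is known in pig airway cells and cannot be assumed for dogs. Without low-oxygen expansion, pig cells can seem healthy for some 30 passages, yet their sheets disintegrate during differentiation at either oxygen level. The cause is unknown, and for your cells this remains a possibility to test. Freeze early stocks and grow parallel cultures from isolation at 2% and ambient oxygen. At your intended passage, differentiate both at ambient oxygen with 10 µM Y-27632 for 21 days. Use whichever stays attached, maintains resistance and makes cilia and mucins. If neither does, test your early stocks next.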